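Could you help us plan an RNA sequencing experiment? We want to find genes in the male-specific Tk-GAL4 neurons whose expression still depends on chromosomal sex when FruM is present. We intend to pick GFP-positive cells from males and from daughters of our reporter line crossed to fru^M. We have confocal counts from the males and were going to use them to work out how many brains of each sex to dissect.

Such daughters are usually assumed to match males, but fru^M/+ specifies this cluster incompletely. You would overestimate your yield and compare a partial population with a whole one.

First, cross the fru^4-40 deficiency into your reporter. Over that allele, the same single FruM-producing copy gives females the complete set. Next, collect fru^M/fru^4-40 animals of both sexes, so their fru genotypes match. Leave fru^FLP out of the labeling scheme, as it is itself a hypomorphic allele. Finally, confirm cell numbers with FruM staining in a pilot, and budget dissections from those counts.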